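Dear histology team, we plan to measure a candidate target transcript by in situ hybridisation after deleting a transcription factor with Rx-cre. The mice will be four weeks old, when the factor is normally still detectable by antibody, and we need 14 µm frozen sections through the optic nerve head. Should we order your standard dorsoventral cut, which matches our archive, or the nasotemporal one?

Thanks for asking before embedding. Your measurement assumes that the deletion has reached whichever cells end up on the slide. Any that it skips will carry on as before and make the change look smaller. Labelling tools have similar gaps: human cells grafted into mouse brain can switch off their fluorescent tag as they become neurons, so recording only bright ones possibly understates the graft's maturity.

In your sections, cells retaining the factor would keep regulating its targets, and you could reject a real one. Rx-cre can recombine fully on the nasal side while leaving a patchwork elsewhere, and our standard cut runs through that patchwork.

Please order nasotemporal sections. Mark orientation before enucleation and label each tube left or right. Send a few eyes ahead for wholemount staining of the factor, since the nasal pattern rests on one colony and we should follow yours if it differs. Make nasal retina, matched to controls for eccentricity, your primary comparison, and list temporal values separately. Wherever the transcript persists, co-stain to see whether those cells still have the factor.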